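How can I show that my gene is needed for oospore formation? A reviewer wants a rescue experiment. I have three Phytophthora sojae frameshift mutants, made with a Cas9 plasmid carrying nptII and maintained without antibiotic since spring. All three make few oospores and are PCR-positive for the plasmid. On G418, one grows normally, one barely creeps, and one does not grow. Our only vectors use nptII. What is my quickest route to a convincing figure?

Try rescuing the one that does not grow, using G418 again. When the old nptII is completely silent, a fresh copy still works, whatever genomic PCR shows. Avoid even the creeping mutant: it would give many untransformed colonies that could look like failed rescues.

First require no nptII transcript by RT-PCR, alongside actin and resistant-line controls. Then require no colonies from plasmid-free protoplasts on 50 μg/ml G418, despite good regeneration without drug. Experience with this is limited, so keep that control when transforming. Count oospores only in purified lines with confirmed repair and expression.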